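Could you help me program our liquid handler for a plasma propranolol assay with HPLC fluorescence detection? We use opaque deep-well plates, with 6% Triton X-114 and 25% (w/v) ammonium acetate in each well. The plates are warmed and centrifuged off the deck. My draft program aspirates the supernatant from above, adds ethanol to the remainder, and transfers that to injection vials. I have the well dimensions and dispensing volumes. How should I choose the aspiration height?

In plasma mixtures containing 20–30% ammonium acetate, the Triton X-114 phase can lie in the middle, with aqueous liquid both above and beneath it. Aspirating from above then has the same weakness as decanting. It leaves salty liquid under the extract, which dilutes the drug whichever detector you use.

1. Prepare the same plasma mixture in a clear vessel of matching shape. Warm it, spin it, and find the viscous band. This layer order is known from only one plasma system, so your pilot must decide the program.
2. Set the first aspiration to stop just above that band.
3. If liquid lies beneath it, lower a microsyringe to the well floor and withdraw that liquid slowly. Automate this with a fine needle only after confirming that it leaves the surfactant behind.
4. Measure the isolated phase in pilot wells, and schedule ethanol addition after both removals.

Assay the removed liquids for lost propranolol. Also try 10% salt, because two layers with adequate recovery would let you use a single aspiration.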